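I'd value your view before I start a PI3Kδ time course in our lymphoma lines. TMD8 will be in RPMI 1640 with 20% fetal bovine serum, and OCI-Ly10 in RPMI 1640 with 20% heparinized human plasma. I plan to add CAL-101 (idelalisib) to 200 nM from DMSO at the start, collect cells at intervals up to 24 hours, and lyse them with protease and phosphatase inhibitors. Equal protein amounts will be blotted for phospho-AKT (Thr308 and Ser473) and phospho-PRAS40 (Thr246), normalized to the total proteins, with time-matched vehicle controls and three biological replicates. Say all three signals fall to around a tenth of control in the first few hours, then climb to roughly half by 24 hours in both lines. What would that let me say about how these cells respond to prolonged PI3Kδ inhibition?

A single-dose time course assumes that the inhibitor remains active and available throughout. That assumption suits stable compounds applied to cells with little drug-metabolizing capacity, usually in modest amounts of bovine serum. The question is whether idelalisib, lymphoma cells and these richer media meet the same conditions.

Loss of drug could mimic adaptation. On a simple binding curve, moving from 10% to 50% residual signal would require roughly a ninefold fall in free inhibitor, equivalent to a half-life of about seven hours. Idelalisib is reasonably stable at neutral pH and lacks the ester groups that plasma enzymes readily attack. Its clearance depends mainly on aldehyde oxidase and CYP3A, which are abundant in liver but not in lymphoma cells or plasma. Uptake is also an unlikely sink: a million cells occupy roughly a thousandth of a millilitre, so they would need to concentrate the drug several thousandfold to remove most of it. Loss on the required scale is improbable.

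Protein binding is the other concern, since 20% serum or plasma lowers the free concentration, perhaps differently in the two media. However, binding equilibrates within minutes and would weaken inhibition from the outset. The early fall to a tenth shows that enough drug is free in both. The different supplements limit comparisons of sensitivity between lines, but each line has its own time-matched vehicle control to account for ageing medium.

The result would support the conclusion that both lines partially reactivate AKT signalling within 24 hours despite continued PI3Kδ inhibition, most likely through adaptive feedback. Recovery of phospho-PRAS40 alongside both AKT sites indicates restored kinase output, and the speed argues against outgrowth of a rare resistant clone. It would not identify the route or demonstrate resistance in growth or survival. Adding fresh idelalisib or a PI3Kα inhibitor for the final hour or two would be a useful next step to distinguish stronger drive through PI3Kδ from bypass through another isoform.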